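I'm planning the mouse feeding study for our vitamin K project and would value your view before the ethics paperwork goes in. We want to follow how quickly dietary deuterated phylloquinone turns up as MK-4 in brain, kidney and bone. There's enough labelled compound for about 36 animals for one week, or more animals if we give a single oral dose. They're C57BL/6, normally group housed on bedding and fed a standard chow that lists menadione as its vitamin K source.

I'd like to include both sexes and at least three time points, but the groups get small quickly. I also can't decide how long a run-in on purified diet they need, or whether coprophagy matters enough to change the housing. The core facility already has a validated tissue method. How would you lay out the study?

I'd feed the label and collect tissues on days 1, 2, 4 and 7, with six mice per sex each time. Because most finish early, those 48 animals use only 168 of your 252 mouse-days of compound, leaving a margin for spillage. First confirm that the deuterium is on the ring, since the side chain is lost during conversion.

- Allow two weeks on menadione-free purified diet with about 1 mg/kg unlabelled phylloquinone, then switch to equimolar label. Depleting them first would measure repletion instead of normal turnover.
- Keep them on bedding in same-sex pairs, changing cages at the switch and every two days. Coprophagy may recycle a little label, but not enough to justify wire floors.
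- Add three unlabelled mice per sex for baseline and isotope background, making 54 in total.
- Randomise whole cages to time points, include cage in the analysis, and collect at the same hour.
- Perfuse with saline, flush out the marrow, and bank liver and plasma. Protect diet and samples from light.

Report both labelled MK-4 concentration and its fraction of total MK-4, since pool sizes differ by tissue and sex. Ask the core whether bone needs both femurs.

A single oral dose is better if first appearance matters most, sampling at about 2, 6, 24 and 72 hours.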